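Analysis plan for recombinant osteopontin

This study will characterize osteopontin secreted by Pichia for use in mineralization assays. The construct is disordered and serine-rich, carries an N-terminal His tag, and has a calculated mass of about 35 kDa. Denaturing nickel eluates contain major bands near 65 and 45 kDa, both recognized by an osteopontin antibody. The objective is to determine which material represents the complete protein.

Patterns like this can develop when host proteases cut a secreted chain and O-mannosylation slows the pieces. Even the 65 kDa band may therefore be a fragment. Its recovery on nickel does not establish tag retention, because tagless pieces can copurify. Native histidine clusters are the probable, though unproven, reason.

We will first map basic residues, likely glycosylated regions and histidine clusters to predict fragments. The primary analysis will be Edman sequencing of both bands, allowing for mixed starts. For each start, the maximum polypeptide mass will be estimated as 110 Da times the number of residues through the construct's end.

Tag and osteopontin blots will be compared for constructs tagged at opposite ends, and stained gels will be inspected for small products. Periodic acid–Schiff staining and broad-specificity α-mannosidase digestion, with an enzyme-only control, will assess glycosylation but will not be used to estimate length. Purification with protease inhibitors will indicate whether cleavage precedes handling.

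Assignments must reconcile all these observations with resin binding. Any band lacking evidence for both termini will be reported by apparent mass and reactivity as possibly truncated.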